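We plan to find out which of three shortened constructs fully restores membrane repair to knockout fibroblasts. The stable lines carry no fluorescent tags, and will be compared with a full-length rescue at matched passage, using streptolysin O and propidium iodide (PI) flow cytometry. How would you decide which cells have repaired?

Spillover from a reporter is the usual concern, but your lines have none. The harder issue is giving a pass or fail to something that comes in degrees, since definitions based on classic cases omit unusual ones. Listeria surveys that insist on two DNA fingerprints, for instance, lose whole strains that yield only one.

If failure means being brighter than the histogram's valley, you will omit cells with small residual leaks, and a partial rescue could look complete. This isn't found in every lab, so inspect your overlays for intermediate cells or a dim peak creeping right.

Count cells as repaired only below the 99th percentile of that line's live no-toxin peak. One mild dose at five minutes can flatter a slow construct, so use 50–300 ng/ml and one to two minutes at 37 °C, chilling before PI. Verify similar calcium-free wounding, then require each construct to match the full-length rescue across the series.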